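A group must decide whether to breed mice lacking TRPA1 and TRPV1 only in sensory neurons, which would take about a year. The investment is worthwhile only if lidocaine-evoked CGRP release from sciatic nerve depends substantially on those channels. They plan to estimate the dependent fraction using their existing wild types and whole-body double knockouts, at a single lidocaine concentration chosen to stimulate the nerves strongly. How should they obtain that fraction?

A CGRP assay counts all the peptide released, regardless of the route that released it. Let W(c) and K(c) be the mean baseline-subtracted release from wild-type and double-knockout nerves at concentration c. Since K(c) is what remains without the channels, the fraction lost with them is

F(c) = 1 − K(c)/W(c).

This fraction depends on the stimulus as well as the nerve. At 10 mM, W is large and K is essentially zero, so F is close to one. At 30 mM, lidocaine engages a route that needs neither channel, which raises K. Meanwhile W, puzzlingly, falls. Both changes push K/W towards one, and F towards zero. The stronger stimulus would thus cancel the breeding programme over channels that are essential at the lower concentration. Adding animals would only make that misleading estimate more precise.

It follows that c should be chosen to separate W from K. Another drug or tissue would need a concentration series in both genotypes to locate that point. For this nerve, the group should stimulate once for five minutes with 10 mM lidocaine, subtract each preceding baseline, and base the breeding decision on F at 10 mM.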